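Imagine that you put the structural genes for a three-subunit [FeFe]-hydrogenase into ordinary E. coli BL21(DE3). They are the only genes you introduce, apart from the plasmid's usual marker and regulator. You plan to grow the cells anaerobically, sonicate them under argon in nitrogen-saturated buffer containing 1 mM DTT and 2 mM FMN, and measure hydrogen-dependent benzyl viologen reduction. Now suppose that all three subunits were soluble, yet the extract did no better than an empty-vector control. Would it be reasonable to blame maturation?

Look at which genes went in: the structural genes, without hydE, hydF or hydG. E. coli can build ordinary iron-sulfur clusters, but it has no machinery of its own for making the diiron part of an [FeFe]-hydrogenase's active site. It will give you soluble subunits that cannot turn over hydrogen.

There are occasions when I would stop you from blaming maturation so quickly. Extract the multisubunit hydrogenase HydABCD with the detergent cocktail B-PER, and you can purify a nearly inactive protein from cells that would have yielded active enzyme by protected sonication. So when a detergent extract barely works, you examine the lysis before you touch the constructs.

But our plan contains no detergent. We are already sonicating with DTT and FMN, and keeping air away from the sample. Trying another way of opening these cells cannot recover an active site that they never assembled.

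So yes, blame maturation. Introduce hydE, hydF and hydG on a compatible plasmid, express them anaerobically with the structural genes, and repeat the assay with the extraction unchanged.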